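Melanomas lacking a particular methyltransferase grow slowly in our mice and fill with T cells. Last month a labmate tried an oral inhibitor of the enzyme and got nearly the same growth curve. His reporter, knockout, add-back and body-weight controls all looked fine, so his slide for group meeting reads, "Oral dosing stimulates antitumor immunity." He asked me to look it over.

Test drug and knockout, each against its control, in both normal and Rag2-deficient mice, and count CD45+ cells per milligram of tumor around treatment day five. Keep that headline only if both raise the count and both lose their benefit without T and B cells. An oral drug reaches leukocytes too, so it can pass every control you ran while reducing infiltration and slowing growth by another route. Acriflavine can diverge from Ago2 deletion in just this way. Findings vary between laboratories, which is why your compound needs its own test.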